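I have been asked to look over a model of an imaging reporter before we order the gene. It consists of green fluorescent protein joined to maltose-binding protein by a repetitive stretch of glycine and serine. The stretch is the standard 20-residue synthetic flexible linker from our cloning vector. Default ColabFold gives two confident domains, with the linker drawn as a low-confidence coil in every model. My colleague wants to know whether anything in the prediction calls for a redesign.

Could the coil be hiding a fold? I would wonder about that with a long, natural repeat region, such as one from a structural protein. MMseqs2 can miss nearly all the relatives of such a region, so I would check depth at each residue and try Jackhmmer if the repeats were bare.

This stretch, though, is a short synthetic spacer chosen for its flexibility. It has no natural family whose evolutionary record the search could have missed. Collecting unrelated glycine-rich sequences would tell me nothing about it. Coil is the expected answer, and I will work with the default run.

What remains is the ordinary review of a fusion. I will superpose each domain on its known structure, check that neither has been truncated, and make sure the attachment points are exposed. I will also read the predicted aligned error between the domains. If it is high, I will attach no meaning to their relative orientation. Provided the domains are intact, I will recommend ordering the gene and testing fluorescence and binding as usual.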